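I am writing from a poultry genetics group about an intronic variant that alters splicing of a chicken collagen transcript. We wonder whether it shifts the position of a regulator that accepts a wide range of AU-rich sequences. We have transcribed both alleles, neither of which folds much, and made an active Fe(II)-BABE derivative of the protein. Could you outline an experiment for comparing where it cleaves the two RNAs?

Compare the alleles in dilute nuclear extract. In buffer alone, cleavage from the many weak sites they share could hide a local difference. Extract proteins probably mask such sites, so specific bands can stand out better even though some radicals are scavenged.

First optimize on the reference allele, because this advantage is documented only qualitatively and may not transfer to chicken. Set up buffered, snap-cooled RNA at 0.1 µM with and without 9% splicing-competent extract, including 1 mM ATP and 20 mM creatine phosphate. Be generous with conjugate, starting at 0.9 and 1.2 µM, or around ten times the RNA.

Incubate for 35 minutes at 30°C, chill, and expose to 5 mM fresh ascorbic acid plus 0.025% H₂O₂ for 10 minutes on ice. Quench and analyze by primer extension. Normalize to invariant bands and express each intensity relative to a matched reaction with mock-conjugated cysteine-free protein.

Then apply the condition with the highest reproducible ratios to both alleles, each with its own control. Compare cuts reaching twofold, and replicate weaker ones before claiming a shift.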